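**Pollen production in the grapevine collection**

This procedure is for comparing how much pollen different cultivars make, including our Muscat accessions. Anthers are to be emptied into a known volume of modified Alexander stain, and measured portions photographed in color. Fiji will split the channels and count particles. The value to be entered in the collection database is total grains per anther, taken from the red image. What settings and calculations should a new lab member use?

Use the ordinary count with a single size range. Small fuchsin-stained blobs can occur in these preparations, and they cause trouble when viability is calculated as green count over red count. They register in green alone, so any that are counted raise the ratio, and that work needs a separately chosen green minimum checked against hand counts. This procedure uses only the red total. The blobs do not appear there, whatever their origin, so no blob correction is needed.

1. Record the number of anthers and the suspension volume. Both are needed to convert a particle count into production per anther.
2. Release the pollen thoroughly and mix immediately before each withdrawal. Grains settle, and an unmixed portion will not represent the tube.
3. Load a counting chamber of known depth and photograph fields at a fixed magnification. This gives each image a known volume and keeps particle areas comparable.
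4. Split the channels and retain red, since it shows both viable and aborted grains.
5. Threshold the image, fill holes and separate touching grains by watershed. Otherwise, a clump may be counted once or rejected as too large.
6. Set the minimum area low enough to include small aborted grains, because they are part of total production. A working grapevine range is 60–800 pixels², with circularity 0.40–1.00. Derive the areas for our microscope, as pixel sizes depend on the optics.
7. Look over the outlines on a few images, as for any automated count, to confirm that each grain is marked once. Apply a consistent rule to grains at the edges.
8. Calculate grains per anther as (grains counted ÷ volume imaged) × suspension volume ÷ number of anthers, using the same units for both volumes.
9. Average the replicate preparations for each cultivar and enter the totals as they stand.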